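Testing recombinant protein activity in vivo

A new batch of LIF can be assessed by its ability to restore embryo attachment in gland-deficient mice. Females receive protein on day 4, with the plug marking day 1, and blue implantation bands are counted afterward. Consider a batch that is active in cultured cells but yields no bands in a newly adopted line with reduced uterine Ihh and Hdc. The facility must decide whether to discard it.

The assay measures potency only in a primed uterus. Weak progesterone responses can postpone receptivity, making good protein appear inactive on day 4. Establish when Ihh, Hdc, Fst and Ltf approach day 4 control values, and dose then. For a one-day lag, inject 50 µg intraperitoneally on day 5 and count bands on day 6 against vehicle-treated mutants. That lag is known from just one line and needs checking locally. Poor decidual growth may also reflect the host, which is tested by prolonging progesterone exposure through induced diapause before dosing.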